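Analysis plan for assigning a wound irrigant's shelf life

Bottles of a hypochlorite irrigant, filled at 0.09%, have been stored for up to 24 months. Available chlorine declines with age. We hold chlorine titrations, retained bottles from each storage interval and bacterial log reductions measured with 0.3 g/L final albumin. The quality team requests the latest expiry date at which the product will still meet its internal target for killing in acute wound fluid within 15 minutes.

Expiry will be based on new suspension tests containing 2 g/L peptone and 0.3 g/L albumin. The existing tests lack most of the peptides thought to drive exudate's chlorine demand, so weakened bottles could pass and make the shelf life too long. Matching protein with albumin and erythrocytes could shorten it needlessly.

Bacteria will be suspended in sterile pH 7.2 broth made with 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per liter. Suspension, 3 g/L bovine serum albumin and irrigant will be combined 1:1:8, with the first two held together for two minutes. Samples will be neutralized at 1, 5 and 15 minutes. Clean and dirty loads will serve as sensitivity analyses.

The supported shelf life will be the longest storage period throughout which the lower confidence bound on the 15-minute log reduction meets the target.

Because the surrogate's accuracy is uncertain, a partially effective bottle will also be tested against equally diluted acute exudate. We will report the mean surrogate-minus-exudate difference, its confidence interval and the limits of agreement. A positive bias will prompt review of the date. Conclusions will exclude biofilms, bleeding wounds and undiluted exudate.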